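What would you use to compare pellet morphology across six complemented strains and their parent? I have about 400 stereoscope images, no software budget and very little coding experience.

Use Fiji, which is free and can record your clicks as a macro.

- On about ten varied images, set the scale, convert to 8-bit, apply an Otsu threshold and run Analyze Particles, excluding debris and edge objects. Measure area, Feret diameter, aspect ratio, circularity and solidity, with "Display label" ticked to keep filenames.
- Capture those steps with the Macro Recorder and paste them into the batch macro window under Process. Run each magnification separately.
- Check the outlines and discard touching pellets. If uneven lighting defeats thresholding, ilastik is also free and learns from examples you paint.

Take one median per flask for each measurement, because flasks are your replicates. In the free program JASP, compare each strain with the parent using Dunnett's test. Report confidence intervals, since a nonsignificant difference alone doesn't demonstrate complementation. If size and aspect ratio recover but solidity or circularity falls, inspect the pellet edges, since partial rescue may roughen them with patches of healthy hyphae.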